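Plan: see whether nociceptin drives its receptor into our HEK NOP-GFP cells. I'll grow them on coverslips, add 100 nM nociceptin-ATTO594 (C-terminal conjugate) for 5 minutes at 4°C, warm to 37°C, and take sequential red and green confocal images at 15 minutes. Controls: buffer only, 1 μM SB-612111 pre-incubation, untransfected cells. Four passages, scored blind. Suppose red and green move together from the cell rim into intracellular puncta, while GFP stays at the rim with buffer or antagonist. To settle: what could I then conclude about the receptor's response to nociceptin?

My first thought is that following a fluorescent ligand into cells works most naturally with proteins such as transferrin or EGF, where the dye is a small addition that can sit away from the binding surface. Nociceptin has only 17 residues, so could ATTO594 make it a different drug? Its activating Phe-Gly-Gly-Phe sequence is at the N-terminus, buried in the receptor, while the C-terminus is largely dispensable. The dye is therefore at the tolerant end. Even a tenfold loss from roughly nanomolar affinity would leave 100 nM near saturation. To mislead me, the dye would have to create an internalizing activity that the natural full agonist lacks, which is unlikely.

The method also relies on the ligand entering with its receptor, and a cationic peptide could stick to membranes and be taken up independently, or simply ride along with constitutive receptor turnover. But neither would explain GFP leaving the rim only when ligand is present, or SB-612111 preventing that movement. Untransfected cells show how much nonspecific uptake there is, and sequential imaging limits bleed-through.

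I would conclude that labelled nociceptin binds surface NOP-GFP and drives its internalization within 15 minutes at 37°C, in an antagonist-sensitive manner, with ligand and receptor reaching the same intracellular compartments. That is good evidence that nociceptin internalizes its receptor in these HEK cells. It would not establish the exact rate for the unlabelled peptide, the behaviour at native receptor levels, or whether the receptor is later recycled or degraded.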